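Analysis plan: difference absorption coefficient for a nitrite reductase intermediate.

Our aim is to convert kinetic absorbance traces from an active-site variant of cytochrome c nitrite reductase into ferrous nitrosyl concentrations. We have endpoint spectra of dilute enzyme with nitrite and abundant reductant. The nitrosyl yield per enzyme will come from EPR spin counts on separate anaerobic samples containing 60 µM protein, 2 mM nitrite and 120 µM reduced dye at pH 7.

Simply mixing and freezing could inflate the coefficient two- to threefold, because escaping NO is no longer replaced once the dye is spent. We will therefore reduce for 30 minutes, then add the NO donor DEANO to 1.8 mM to drive rebinding. Tubes will remain capped for 60 further minutes before anaerobic freezing, since variants can fill slowly, probably as the proximal ligand detaches. These conditions are provisional, so we will verify that spin counts plateau. We will then divide the endpoint absorbance change by path length, cuvette enzyme concentration and spins per enzyme.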